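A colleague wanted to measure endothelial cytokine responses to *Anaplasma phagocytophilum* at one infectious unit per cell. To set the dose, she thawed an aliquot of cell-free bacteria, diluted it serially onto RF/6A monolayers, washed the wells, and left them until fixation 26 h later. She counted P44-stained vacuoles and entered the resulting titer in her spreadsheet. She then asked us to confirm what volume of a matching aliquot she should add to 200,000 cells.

The volume in milliliters is 200,000 divided by the titer, but her titer would probably deliver around four times the intended dose. Vacuoles in RF/6A cells begin discharging bacteria at roughly 18 h. Her plate therefore had eight hours in which to lose original vacuoles and acquire small secondary ones, with a net undercount. The shortfall is too uncertain to repair in the spreadsheet.

We advised titrating another aliquot straight after thawing, with one essential change. **She should add 105 µM chloramphenicol to all titration wells at 16 h and keep it there until fixing at 24 to 26 h.** Discharge depends on bacterial protein synthesis, so this preserves the first round of infection. The cytokine cultures should receive no drug.

She should average DAPI- and P44-positive vacuoles across four 40× fields holding fewer than 50 each, multiply by the well-to-field area ratio and fold dilution, and divide by the milliliters inoculated. Since the timing comes from a single strain, she can check hers by moving hourly supernatants onto fresh cells, then treating two hours before infectivity first appears.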